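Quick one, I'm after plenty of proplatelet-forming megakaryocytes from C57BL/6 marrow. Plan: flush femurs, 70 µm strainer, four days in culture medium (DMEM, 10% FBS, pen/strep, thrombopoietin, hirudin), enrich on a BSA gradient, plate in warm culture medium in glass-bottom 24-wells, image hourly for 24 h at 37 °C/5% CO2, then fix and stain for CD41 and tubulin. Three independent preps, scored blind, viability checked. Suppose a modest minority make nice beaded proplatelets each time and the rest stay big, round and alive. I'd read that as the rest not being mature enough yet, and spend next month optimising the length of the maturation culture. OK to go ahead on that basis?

Big, round, living cells could be immature, but they could also be mature cells in conditions that do not favour proplatelet extension. I cannot separate those possibilities with these readouts. CD41 appears early in the lineage, the BSA gradient selects mainly for size, and tubulin mostly confirms the shape already seen. Getting the same minority in three preps would fit either explanation, since every prep meets the same medium and surface.

Some alternatives seem unlikely. Good viability and well-beaded proplatelets argue against severe handling damage, and hourly imaging should be gentle while still catching structures that last for hours. Thrombin from serum can suppress proplatelet formation, but hirudin addresses that. The strainer may lose some of the largest native megakaryocytes, although four days with thrombopoietin should generate more from progenitors.

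What remains is the final plating step. The cells return to the same growth medium, on glass with no stated coating, without the matrix contacts or flow they would meet beside a marrow sinusoid. Adult mouse marrow megakaryocytes often extend proplatelets inefficiently in static culture. Fibrinogen can encourage extension through integrin αIIbβ3, and 10% serum may have restraining effects that hirudin does not remove. The successful minority shows that extension is possible here, but those cells may simply need less encouragement. If plating conditions set the ceiling, every culture length would be judged through the same bottleneck, and a month of comparisons could gain very little.

Before committing that month, I would make one change: split the next day-four prep between bare and fibrinogen-coated glass, each with your current medium or a supplemented serum-free version, keeping thrombopoietin, hirudin and density constant. A clear increase would show that competent cells were being held back, while no increase would make maturation time a better bet. I am fairly sure immaturity is unproven, though less sure which condition will help.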